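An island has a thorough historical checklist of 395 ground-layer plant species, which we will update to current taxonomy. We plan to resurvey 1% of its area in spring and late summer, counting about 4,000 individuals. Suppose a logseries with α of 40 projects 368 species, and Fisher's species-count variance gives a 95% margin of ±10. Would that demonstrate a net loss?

Lumping and splitting of names can mimic a decline, but updating the checklist removes that concern.

The weak point is that you would test a fixed benchmark against a figure that is largely inferred. If its margin omits the uncertainty of inferring so much, the benchmark will often fall outside even when nothing has changed.

You would actually see about 185 species and infer the other half. Fisher's variance, having reached its ceiling of α ln 2, would be the same had you searched the entire island. You could announce 27 species lost on the strength of sampling noise.

At 1% coverage, expect a real standard error three to five times the classical one, even when the logseries is correct. Rebuild it from the observed species s, individuals n and area ratio of 100. Define U as the projected total minus s, x = n/(n + α) and X = 100n/(100n + α), and calculate

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

That gives a standard error near 20, and an interval of roughly 328 to 408, which includes 395. Report that interval as conditional on an island-wide logseries, and state that a net loss has not been shown.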